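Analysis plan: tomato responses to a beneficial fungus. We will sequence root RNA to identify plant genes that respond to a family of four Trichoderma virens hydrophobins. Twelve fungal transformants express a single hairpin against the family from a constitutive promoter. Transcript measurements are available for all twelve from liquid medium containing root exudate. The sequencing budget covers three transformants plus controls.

Sequencing slots will be assigned by knockdown on tomato roots. A hydrophobin suppressed in exudate may return to normal or overshoot during colonization, and we could then mistake a response to extra hydrophobin for a response to its loss. This behavior is documented in few fungi, so a pilot will test our lines directly.

**Pilot.** A wild-type time course will fix early and established harvests. All candidates, wild type and an empty-vector strain will then colonize roots in at least three biological replicates.

**Quantification.** We will assay the four targets and untargeted paralogs individually, with primers outside the hairpin. After checking efficiencies, we will calculate 2^(−ΔΔCq) against stable fungus-specific references and wild type from the same root harvest.

**Selection.** Every target must be reduced at both stages, and family averages will not be used. If one gene escapes throughout, we will redesign the hairpin or narrow the question to the silenced members.

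**Interpretation.** Knockdown will be confirmed in the RNA sent for sequencing. We will report only plant responses shared by independent lines.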